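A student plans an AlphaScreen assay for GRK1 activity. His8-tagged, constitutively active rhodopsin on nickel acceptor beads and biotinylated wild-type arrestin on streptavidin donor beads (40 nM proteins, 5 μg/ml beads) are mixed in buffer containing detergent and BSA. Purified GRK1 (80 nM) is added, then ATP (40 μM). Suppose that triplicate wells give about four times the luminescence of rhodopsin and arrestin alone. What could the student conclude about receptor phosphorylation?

Your readout is proximity between arrestin and rhodopsin, so a wrong conclusion would require GRK1 or ATP to brighten the wells without phosphorylating the receptor. The comparison with rhodopsin and arrestin alone cannot see that, because both additions are missing from it.

One possibility is that GRK1 itself brings the beads together. It would have to attach to the receptor or nickel surface and also hold arrestin, well enough to supply three times the baseline signal. However, GRK1 and arrestin compete for the same cytoplasmic face of active rhodopsin, and any His tag on the kinase would compete for nickel sites. Both effects would tend to lower the signal. Nonspecific bridging by 80 nM kinase is also unlikely in detergent and BSA.

The other possibility is a direct effect of ATP on the beads or arrestin. At 40 μM, it has no meaningful absorbance at the assay wavelengths, and any nickel chelation or competition for arrestin's phosphate-binding sites should again reduce the signal. By contrast, that concentration is ample for GRK1, given the usual magnesium, and wild-type arrestin strongly prefers rhodopsin that is both active and phosphorylated.

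The student can reasonably conclude that GRK1 phosphorylated the receptor and thereby increased arrestin binding. Wells lacking ATP or containing kinase-dead GRK1 would confirm this, and I would expect them to sit near or below baseline. The fourfold rise does not mean four times as much phosphate, nor does it identify the sites or the fraction of receptor modified, because both arrestin recruitment and bead signal are nonlinear.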